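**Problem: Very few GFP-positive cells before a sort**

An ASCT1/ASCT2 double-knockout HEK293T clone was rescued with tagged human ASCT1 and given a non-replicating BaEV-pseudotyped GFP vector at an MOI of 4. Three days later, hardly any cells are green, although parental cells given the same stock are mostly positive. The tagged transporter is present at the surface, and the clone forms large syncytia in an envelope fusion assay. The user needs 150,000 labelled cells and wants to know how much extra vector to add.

**Likely cause:** Human ASCT1 is a very inefficient entry receptor for BaEV vectors, even when fusion is strong. The nominal titre reflects ASCT2 and can overstate the effective titre a thousandfold or more. A little extra vector cannot close that gap, and spinoculation gains only severalfold.

**Remedy:** If the label is all that matters, change to VSV-G. Otherwise, measure your own clone, since the evidence covers few clones and they vary.

1. Test several doses on rescued, parental and unrescued cells under identical conditions. Count about 100 positives per sample.
2. Subtract the unrescued background, which can approach 0.1% after spinoculation, to get the positive fraction f.
3. Calculate r = −ln(1 − f)/MOI. Predict f = 1 − exp(−r × MOI) only across the doses tested.
4. Calculate the sort input as 150,000/(f × recovery). At 0.15% positive and 50% recovery, this is 200 million cells.
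5. If that is too many, sort a small number, expand them and recheck receptor expression, because rare positives may be atypical.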